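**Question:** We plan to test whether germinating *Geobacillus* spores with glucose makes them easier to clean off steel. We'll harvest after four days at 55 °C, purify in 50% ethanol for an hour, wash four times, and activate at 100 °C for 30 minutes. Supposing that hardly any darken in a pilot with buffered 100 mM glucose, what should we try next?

**Best answer:** Most people would suspect an immature crop, but four days at 55 °C is the right schedule for responsive spores.

I would look at the heating that you apply by convention before testing a function. The working parts of biological material differ in what they tolerate, so one can fail while everything looks intact. Mosquito researchers meet this when heated plasma makes an acceptable meal but no longer raises transcripts from the insects' resident *Wolbachia* bacteria.

Your vulnerable function is the response to sugar. Losing it could make you abandon a cleaning strategy that you had never really tested. In *Geobacillus* and *Parageobacillus*, ethanol followed by that heat step leaves germination at 5% or less, although either alone activates the spores. Ethanol may make germination proteins or the inner membrane sensitive to heat, but the explanation is unproven.

Try a single treatment next. Keep back some ethanol-purified, washed spores and use them unboiled, or heat a crop cleaned only with water and cool it on ice. Few strains have been examined, so compare both options with untreated and doubly treated portions from three preparations. Score them after four hours at 55 °C, with and without glucose, and take whichever single treatment responds better into the steel tests.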